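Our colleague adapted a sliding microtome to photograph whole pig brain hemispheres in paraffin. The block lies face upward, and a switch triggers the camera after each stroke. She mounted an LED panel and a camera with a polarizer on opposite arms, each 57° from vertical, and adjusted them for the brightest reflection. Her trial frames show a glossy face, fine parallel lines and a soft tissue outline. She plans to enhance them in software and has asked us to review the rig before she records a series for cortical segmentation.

Move the LED panel a few degrees away from the mirror position and aim it back at the block, leaving the camera fixed and the polarizer passing s-polarized light. Her present arrangement is Brewster's geometry. It excludes deep tissue, but the bright reflection probably records mainly the wax finish, whichever microtome produced it. Software cannot be relied on to recover a cortical boundary that was barely captured.

She should expose a face containing both cortex and white matter and photograph it at several panel positions. Strong lines over faint anatomy call for more offset. Gyri appearing from beneath the wax call for less. The right position gives the best contrast before that buried tissue becomes noticeable, and it will still leave some lines. For those, she can try both column normalization and Fourier band masking that spares the center, each with median filtering.

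After clamping the panel, she should establish afresh which tissue is brighter, as the order can flip. The benefit has only been judged visually, so a matching stained section should confirm her choice.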